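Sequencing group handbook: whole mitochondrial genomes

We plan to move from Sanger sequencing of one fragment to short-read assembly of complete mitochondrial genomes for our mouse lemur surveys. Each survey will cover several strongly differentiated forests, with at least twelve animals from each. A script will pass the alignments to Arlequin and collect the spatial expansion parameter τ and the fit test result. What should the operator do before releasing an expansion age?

1. **Inspect the curves regardless of a pass.** In structured grey mouse lemurs with two nonzero peaks, the model passes but reproduces only one, and τ follows each site's dominant peak, giving severalfold differences in dates. This is known from one mitochondrial locus in that species. Its reach to whole mitochondrial genomes isn't established, so check directly.

2. **Overlay fit and data for each polymorphic forest and the pool.** Seek a nonzero peak missed in the pool and also present within forests, because pooling alone adds between-forest differences.

3. **If one appears, record both peaks and which τ follows.** An average would blur them.

4. **Simulate successive expansions before interpreting τ.** Take times from the peaks and compare visually, as a plausibility check.

Why would forests favour different peaks? They may share two expansions and retain different peaks by chance, although secondary contact between old lineages remains a rival. The reporting decision does not depend on settling this. Release both peaks whenever a recurring one is missed, and release the conventional τ when all are captured.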